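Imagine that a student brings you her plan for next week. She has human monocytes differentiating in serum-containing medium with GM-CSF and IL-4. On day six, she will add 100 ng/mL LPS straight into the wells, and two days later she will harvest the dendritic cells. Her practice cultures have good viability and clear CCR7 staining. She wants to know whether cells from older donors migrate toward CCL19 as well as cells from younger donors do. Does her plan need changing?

There is one circumstance in which I would stop someone from adding a stimulus to the old medium, and that is maturation with TNF-α alone. IL-4 opposes that process, leaving cells with less CCR7, weaker migration and less ability to stimulate T cells. Even a trace lowers CCR7, so you would wash thoroughly and continue in GM-CSF and TNF-α.

But look at what she is adding. It is LPS, and with LPS, IL-4 has little or no effect on CCR7. Her question concerns migration through that receptor, so she can proceed as planned.

Let us walk through it. First, she adds LPS on day six, leaving one well per donor unstimulated as an immature control. She uses the same reagent lots throughout and handles older and younger donors side by side, so that a batch difference cannot pass for an age difference.

Second, she harvests at 48 hours, taking the floating cells too, and counts the live ones. She confirms their identity with CD1a and DC-SIGN, and assesses maturation with CCR7, CD25 and CD83.

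Third, she suspends the cells in RPMI with 1% human albumin and loads equal numbers onto inserts with 8 µm pores. Underneath goes either 500 ng/mL CCL19 or the same medium without chemokine.

Fourth, after five hours, she counts the cells below. She takes each sample's own background away from its CCL19 count and divides by the input. Then she compares the age groups, treating each donor as one observation.

If she later becomes interested in IL-12p70, she should remember that IL-4 can increase it with LPS. For the question she has brought you, though, the ordinary protocol is right.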